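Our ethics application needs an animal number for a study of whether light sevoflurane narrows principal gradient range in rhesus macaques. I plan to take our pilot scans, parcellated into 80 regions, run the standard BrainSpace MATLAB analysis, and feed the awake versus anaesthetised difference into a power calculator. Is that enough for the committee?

Calculate the number under four settings first. In coarsely parcellated macaques, this contrast reaches significance with cosine, but not with the default normalized angle kernel, even at higher density.

Name your planned analysis, hold alpha at 0.5, and run cosine at 10% density and normalized angle at 10%, 50% and 90%. Divide each within-animal difference by its scan-to-scan standard deviation, since crossing a significance threshold cannot alone justify fewer monkeys. Show the committee every version. If an alternative consistently enlarges the effect, in the same direction, in low-motion scans with well-connected graphs, power for that pipeline. Otherwise, power for your original one.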